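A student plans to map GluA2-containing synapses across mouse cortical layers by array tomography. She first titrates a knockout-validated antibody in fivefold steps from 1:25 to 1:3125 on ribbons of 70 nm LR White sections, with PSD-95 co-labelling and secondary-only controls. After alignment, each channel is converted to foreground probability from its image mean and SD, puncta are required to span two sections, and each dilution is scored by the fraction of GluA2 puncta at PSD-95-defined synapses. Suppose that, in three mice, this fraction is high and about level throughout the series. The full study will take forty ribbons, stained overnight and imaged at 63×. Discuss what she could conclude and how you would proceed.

A level score across a 125-fold dilution range could mean that the antibody is saturating throughout, so let's see whether anything else would produce it. Nonspecific binding seems an unlikely explanation, given the knockout validation, secondary-only controls and strong association with PSD-95. Chance overlap should be limited in 70 nm sections, and requiring two consecutive sections removes much random noise, although it also disfavours small synapses.

Now consider what each dilution is measured against. Every image is scaled by its own mean and SD. If dilution dims both signal and background, that conversion largely removes the dimming, and the probability maps can look similar until noise takes over. We have therefore removed much of the effect that the titration was meant to reveal.

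The denominator also changes. We are asking what fraction of detected GluA2 puncta lie at synapses, rather than what fraction of synapses have detectable GluA2. As a made-up illustration, 900 synaptic puncta out of 1,000 and 90 out of 100 both score 90%, although the second condition has lost nine tenths of the detections. Those losses would probably fall hardest on small or receptor-poor synapses. If their prevalence differs across layers, the error will not cancel, and weak staining could create an apparent laminar pattern.

She can reasonably conclude that the puncta she detects are mostly synaptic at every dilution. She cannot yet conclude that the dilutions detect equally many synapses, or that 1:3125 is adequate.

Before committing forty ribbons, I would make one change and rescore the existing titration for sensitivity. Within matched layers, we would measure the fraction of PSD-95 synapses with detectable GluA2, alongside their raw background-subtracted intensity at comparable exposure. We would then choose a dilution where detection has levelled off and signal remains well above background. I am confident that the present score risks hiding missed synapses, though only this reanalysis will show whether it did.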